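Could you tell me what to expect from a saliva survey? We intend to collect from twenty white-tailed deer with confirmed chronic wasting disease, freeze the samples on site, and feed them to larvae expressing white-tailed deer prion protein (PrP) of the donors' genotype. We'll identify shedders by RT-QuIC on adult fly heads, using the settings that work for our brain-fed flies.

A species barrier would be most people's first concern, but your flies carry the donors' own form of PrP. I am more interested in the move from a heavily affected tissue to a body fluid. The target may then differ in amount or behaviour, so a signal that accompanied infection in the tissue can vanish while other effects remain.

Blood does this in your flies. Brain causes seeding, faster climbing loss and earlier death, whereas infected blood causes only the last two. Blood prions may be too dilute or may propagate differently. I can't say that saliva will follow suit, but I suspect that you would undercount shedders, and perhaps find none.

Establish the readout on saliva before running the survey. Take samples shown to be positive by an independent method, plus identically handled saliva from uninfected deer. Feed them to PrP larvae and non-PrP larvae with the same driver, including buffer controls. Follow climbing in three vials of 15 age-matched, mated females, record deaths three times weekly, and assay heads from parallel vials. If saliva resembles blood, positive samples should steepen the climbing decline only in PrP flies while their heads stay negative. In that case, fix a slope rule, check it on a blinded panel, and call presumptive shedders by phenotype. Rely on fly RT-QuIC only if it detects the known positive saliva.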